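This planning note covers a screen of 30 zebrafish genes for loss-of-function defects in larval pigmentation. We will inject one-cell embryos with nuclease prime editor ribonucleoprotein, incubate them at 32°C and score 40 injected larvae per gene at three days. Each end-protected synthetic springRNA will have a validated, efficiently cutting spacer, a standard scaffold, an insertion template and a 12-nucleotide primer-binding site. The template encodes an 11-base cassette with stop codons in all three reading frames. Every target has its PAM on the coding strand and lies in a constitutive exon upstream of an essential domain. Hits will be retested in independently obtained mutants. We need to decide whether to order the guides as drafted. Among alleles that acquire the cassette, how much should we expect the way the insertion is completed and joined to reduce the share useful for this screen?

We might be tempted to discount every imprecise insertion, because this editor makes a double-strand break, extends one end by reverse transcription and leaves end joining to close it. But our screen needs only an early stop, so we should ask which imperfections would remove one.

The likeliest is that reverse transcriptase runs past the template into the scaffold, which end protection does not prevent. The order of copying matters here. The PAM-containing strand is extended, with the cassette copied first and any scaffold afterward. Since that is the coding strand at all our targets, scaffold-derived bases land downstream of the stops, and the ribosome terminates before reaching them.

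The same holds for small insertions or deletions at the downstream junction. An upstream indel could change the reading frame, but we have stops in all three. Inversion should be rare because the cassette is synthesized directly onto the chromosome end.

Incomplete copying or trimming into the cassette could remove the stop we need. Even then, many products would be frameshifted, so escape would generally require both losing that stop and restoring a frame that gives a working protein. We should expect that to be a small minority.

Could a gene function despite an intact cassette? Constitutive exons rule out normal isoforms that bypass it, and termination before an essential domain should disable the protein even without nonsense-mediated decay. Induced exon skipping or downstream reinitiation remains possible at individual genes, but a perfectly joined cassette would carry those risks too.

The primer-binding site and incubation at 32°C could affect how many alleles are edited, and therefore how mosaic our larvae are. Neither changes what an installed stop does, and our independent mutants will catch pigmentation defects caused by injection or temperature.

We should therefore order the guides as drafted. We can expect many cassette-bearing alleles to be imprecise in sequence, yet nearly all to be as useful as a precise insertion. We cannot give an exact percentage, but the strand orientation and three-frame stops make us quite confident that the reduction will be negligible.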